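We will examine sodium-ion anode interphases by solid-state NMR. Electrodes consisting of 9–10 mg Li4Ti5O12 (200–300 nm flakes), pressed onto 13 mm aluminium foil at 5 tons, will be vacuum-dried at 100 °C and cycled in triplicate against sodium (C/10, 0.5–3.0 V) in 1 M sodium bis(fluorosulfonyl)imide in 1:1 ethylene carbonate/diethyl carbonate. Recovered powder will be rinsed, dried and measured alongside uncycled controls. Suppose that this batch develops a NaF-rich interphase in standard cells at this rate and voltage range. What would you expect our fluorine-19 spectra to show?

These electrodes lack conductive carbon, and pristine Li4Ti5O12 conducts poorly, so one might doubt that they will cycle enough to form the usual interphase. However, partial reduction to Ti(III) makes the material conductive, and submicron flakes pressed firmly onto foil should be adequately connected at C/10. Omitting binder also removes any fluoropolymer background, leaving the salt as the only fluorine source. NaF is practically insoluble in carbonate rinses, and fluorine-19 is sensitive enough for milligram samples.

Under magic-angle spinning, expect a dominant NaF resonance near −224 ppm with spinning sidebands, possibly accompanied by weaker sulfonyl fluoride signals around +50 to +55 ppm. The uncycled powder should show essentially no fluorine.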